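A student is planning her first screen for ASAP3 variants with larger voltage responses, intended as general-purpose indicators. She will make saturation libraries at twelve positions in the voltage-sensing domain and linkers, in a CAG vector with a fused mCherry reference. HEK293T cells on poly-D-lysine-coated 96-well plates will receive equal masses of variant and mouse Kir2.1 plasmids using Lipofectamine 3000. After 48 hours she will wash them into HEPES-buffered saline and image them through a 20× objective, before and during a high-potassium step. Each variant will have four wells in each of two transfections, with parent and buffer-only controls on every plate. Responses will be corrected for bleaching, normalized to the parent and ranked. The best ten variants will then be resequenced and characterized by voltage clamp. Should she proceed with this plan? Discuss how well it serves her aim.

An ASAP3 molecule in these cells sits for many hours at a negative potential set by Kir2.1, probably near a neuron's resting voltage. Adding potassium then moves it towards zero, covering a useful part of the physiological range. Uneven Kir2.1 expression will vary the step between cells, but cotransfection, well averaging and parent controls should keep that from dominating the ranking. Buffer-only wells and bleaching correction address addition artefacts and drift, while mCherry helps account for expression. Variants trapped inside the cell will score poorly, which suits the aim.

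But does the sensor behave normally beside so much Kir2.1? First principles cannot say. Experimental evidence, so far sparse, suggests that the channel roughly halves ASAP3's response, even at controlled voltages, and that point mutations change the loss. Her screen could therefore reward Kir2.1 resistance and discard better general-purpose indicators.

She should replace Kir2.1 before screening. First, she should transfect chicken Kir2.2, which seems to interfere far less, titrating its DNA until cells rest near −80 mV. Next, she should clamp the parent and about five variants from −120 to +80 mV, with and without that channel. Once losses prove to be around 10% or less, with midpoints and rankings preserved, she can run the libraries with Kir2.2.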